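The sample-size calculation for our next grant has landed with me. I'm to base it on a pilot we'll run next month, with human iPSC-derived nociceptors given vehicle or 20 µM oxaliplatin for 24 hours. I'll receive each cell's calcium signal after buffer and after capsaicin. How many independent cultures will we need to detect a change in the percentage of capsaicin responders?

These percentages come from thresholding each well at its buffer mean plus three standard deviations. In one line and setup, this treatment makes some neurons respond to buffer, lifting the threshold past any smaller capsaicin responses. That could distort my effect size and variance, so I'll check our traces. Capping is feasible, though how much it recovers is undetermined. I'll preselect a ceiling between untreated buffer noise and clear capsaicin signals. If real transients raise thresholds, I'll cap them there, list buffer responders separately, and size the study on a difference that survives excluding them.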